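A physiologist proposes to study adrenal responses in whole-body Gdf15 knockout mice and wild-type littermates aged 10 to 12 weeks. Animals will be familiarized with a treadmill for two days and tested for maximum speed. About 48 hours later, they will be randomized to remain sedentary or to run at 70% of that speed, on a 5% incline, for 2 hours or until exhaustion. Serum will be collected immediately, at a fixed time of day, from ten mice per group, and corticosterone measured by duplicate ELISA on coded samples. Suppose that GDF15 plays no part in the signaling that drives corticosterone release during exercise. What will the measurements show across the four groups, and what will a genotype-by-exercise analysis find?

Let's draw four boxes, sedentary and running for each genotype, and ask what this protocol assumes. Running at a percentage of maximum speed works in ordinary mice because it produces comparable relative effort. To carry it over to knockouts, we need them to run competently and have broadly similar endurance. Young Gdf15 knockouts are generally healthy, with no gross motor defect, and we are comparing them with littermates.

Could they nevertheless do different amounts of exercise? Yes, because speed is individual and exhaustion can end a run. But scaling speed helps equalise the strain that drives corticosterone, and the hormone rises within minutes and stays high during prolonged hard running. Stopping at 100 minutes instead of 120 should therefore matter little. We would need a large, systematic difference, such as one genotype stopping very early, to create a convincing interaction. Nothing given suggests that, and recorded speeds and durations would reveal it.

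The ELISA, in turn, relies on antibody recognition of corticosterone and consistent recovery from serum binding proteins. The steroid is identical in both genotypes, and we have no reason to expect the deletion to alter recovery. Handling can raise the sedentary values, but prompt collection at a fixed time should keep that contribution well below the effect of this run. The 48-hour gap also allows the acute response to the speed test to subside.

So we expect low, similar corticosterone in the two sedentary groups and a clear rise, plausibly severalfold, to similar levels in both running groups. The analysis should find a strong main effect of exercise, with no appreciable genotype effect and no significant genotype-by-exercise interaction. With ten mice per group, that would support GDF15 being dispensable for the response, although the data alone could not exclude a small contribution.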